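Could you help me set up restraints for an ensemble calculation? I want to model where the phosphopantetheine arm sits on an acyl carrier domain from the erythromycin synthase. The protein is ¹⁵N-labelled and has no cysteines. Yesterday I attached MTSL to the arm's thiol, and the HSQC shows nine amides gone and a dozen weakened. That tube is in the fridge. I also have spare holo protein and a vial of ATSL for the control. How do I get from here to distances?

Every restraint will depend on the diamagnetic reference, so make that by reducing your MTSL sample with ascorbate. Reduction adds just one hydrogen atom. ATSL has an acetylated head group, and even that small change can restrict a mobile arm in two long-lived states. The peaks with the strongest paramagnetic effects can then double, although the mass shows one species. Dividing by one component inflates the intensity ratio roughly twofold, and your calculation would push the arm away from the very residues it visits. Evidence for this is limited to one protein, so let step 5 judge your own reference.

1. Record an HSQC of your spare holo protein.
2. Confirm complete labelling by mass, with free label removed by size exclusion. If you need a fresh batch, treat reductant-free protein with tenfold MTSL for 16 hours at 20 °C.
3. Finish all paramagnetic experiments, including amide proton R₂ rates. Try delays of 0, 8, 16 and 24 ms, and adjust them to the decay.
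4. Add fivefold excess ascorbic acid from a 200 mM stock to that tube and leave it for two hours at 25 °C. Do not use DTT or TCEP, which remove the label. Recheck the pH, wait until the missing peaks have returned and stopped growing, and repeat the experiments.
5. Overlay the reduced and holo spectra, count peaks, and calculate Δδ = √(0.5ΔδH² + 0.1ΔδN²). Look for single peaks with small shifts, and reject a doubled reference. If you suspect docking, compare ¹⁵N relaxation of the arm's two amides with holo, labelling them by co-expression with a phosphopantetheinyl transferase.
6. Calculate Γ₂ = R₂(paramagnetic) − R₂(reduced), and fit these rates as r⁻⁶ averages over your ensemble.

Treat the nine vanished amides only as transient approaches within roughly 10 Å. Broadening within about 12 Å of the attachment serine can arise from a freely swinging arm, so it does not establish a preferred position.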